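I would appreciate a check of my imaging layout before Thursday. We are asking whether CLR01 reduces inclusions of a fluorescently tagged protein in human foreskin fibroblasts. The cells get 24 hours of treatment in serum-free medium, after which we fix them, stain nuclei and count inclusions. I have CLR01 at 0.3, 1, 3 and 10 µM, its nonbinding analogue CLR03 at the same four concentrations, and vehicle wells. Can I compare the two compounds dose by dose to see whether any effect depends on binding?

Yes, you can. Matching every dose becomes misleading when CLR03 itself harms the cells, which in serum-free foreskin fibroblasts can happen above 16.7 µM over 24 hours, even though CLR01 is tolerated to 50 µM. You are using those same conditions and stopping at 10 µM, so your whole series lies within the range expected to suit both compounds. Keep the layout and run it as follows.

1. Prepare the two dilution series in parallel, with the same final amount of vehicle in every well. This leaves the compound as the only difference within each pair.
2. Seed evenly and spread the treatments across the plate, with about three wells per condition. Repeat the experiment with at least three independently prepared cultures.
3. Acquire every image with the same exposure, and fix the rules for identifying inclusions before you look at treatment labels.
4. Calculate inclusions per cell for each well, average the replicate wells, and divide by the vehicle mean from that plate. Report the nuclear counts too, as you would for any imaging assay.
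5. At each concentration, calculate the binding-dependent reduction as 100 × (1 − CLR01 value/CLR03 value). Plot both compounds against vehicle as well, so that readers can see where a difference comes from.
6. Analyze compound and concentration together, with experiment as a blocking factor, and adjust for the four paired comparisons. Use independent cultures as your replicates, because cells sharing a well are not independent. Give confidence intervals with the estimates.

If inclusions decline with increasing CLR01 while CLR03 stays near vehicle, you have evidence that the binding arms are needed. A similar decline with both compounds would point to a property they share. If neither changes the count, conclude that you detected no effect up to 10 µM. All four pairs belong in the analysis.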